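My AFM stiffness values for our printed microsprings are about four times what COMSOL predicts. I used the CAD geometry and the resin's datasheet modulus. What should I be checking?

My best bet is that the printed springs are thicker than the CAD. Coil stiffness scales with the fourth power of wire diameter, so 40% extra explains your whole discrepancy, as does 60% extra thickness in a flat flexure. Two-photon voxels are elongated vertically, which makes this easy to miss from above. Take side-view SEM images, look for fused turns or leftover resin, and rerun COMSOL with the measured dimensions. If that closes the gap, compensate in your next print file.

Next, check the AFM measurement. Calibrate deflection sensitivity on bare glass, measure the cantilever's spring constant, and confirm that you subtract cantilever deflection from piezo travel. Ideally, the cantilever should be within about threefold of the spring's stiffness. If your raw slope is nearly the same as on glass, small calibration errors become huge and you need a stiffer probe. Use a linear fit after contact, since a Hertz model doesn't describe a spring.

The modulus comes third. Datasheets often describe fully cured bulk resin, and printed parts tend to be softer, so it is unlikely to explain a fourfold excess in a rigid resin. For an elastomer, dose and loading rate matter much more. Compare curves at speeds tenfold apart, where a change in slope suggests viscoelasticity, and indent a block printed and post-cured identically to get your own modulus.

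In COMSOL, check the units, fix only the real anchors, and apply the load where the tip actually touches. Enable geometric nonlinearity if deflections are large. If the measured curves steepen with compression, turns may be touching, so fit only the early linear region.

If your springs are slender elastomer beams anchored at both ends, they can really be several times stiffer than a model without prestress predicts, possibly because shrinkage pulls them taut. In IP-PDMS, such beams can also be several times softer in liquid than in air, so calibrate in whichever you will use and trust that value over the model.

I'd compare the raw slopes today, since that takes minutes, then book the SEM. Image a spare from the same batch, because coating and beam exposure can stiffen it. If the gap survives all this, measure a spring on a nanoindenter or MEMS force probe to establish whether the AFM or the model is wrong.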